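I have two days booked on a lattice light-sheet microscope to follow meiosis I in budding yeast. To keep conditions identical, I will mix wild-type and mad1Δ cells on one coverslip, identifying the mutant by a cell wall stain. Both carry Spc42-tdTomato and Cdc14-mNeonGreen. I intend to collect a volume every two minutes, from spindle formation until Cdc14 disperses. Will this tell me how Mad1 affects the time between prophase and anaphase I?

You need different landmarks at both ends, however fast the microscope is. In mad1Δ and mad2Δ, Cdc14 frequently escapes the nucleolus before kinetochores have formed their two metaphase I clusters, so your clock could stop before anaphase. These mutants are also slow to get from prophase exit to metaphase, and starting at spindle formation may miss that lag.

Bring strains expressing Rec8-GFP and Mtw1-tdTomato, and begin recording while kinetochores are still dispersed. Note when they gather (t0), when the cluster becomes two (t1), and when most Rec8 abruptly disappears and stays gone (t2). A small pericentromeric pool will remain. Use pilot movies of both genotypes to set one intensity rule that agrees with poleward separation.

Compare t1 − t0 for the approach to metaphase and t2 − t1 for metaphase itself. Expect the first to lengthen and the second to shorten. Your spindle pole marker would suffice only if metaphase were the sole question.

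If time permits, add mad3Δ, which removes the checkpoint while leaving Cdc14 release in its usual order.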